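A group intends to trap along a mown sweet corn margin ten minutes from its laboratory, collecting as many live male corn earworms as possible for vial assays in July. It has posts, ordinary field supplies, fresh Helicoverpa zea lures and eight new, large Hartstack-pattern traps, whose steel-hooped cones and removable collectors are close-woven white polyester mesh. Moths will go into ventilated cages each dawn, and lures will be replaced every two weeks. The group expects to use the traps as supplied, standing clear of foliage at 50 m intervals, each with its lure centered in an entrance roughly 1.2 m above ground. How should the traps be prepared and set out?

Fresh lures beside sweet corn in July should put these traps where males are flying, and a cone over the lure exploits their tendency to climb after approaching it. The feature that makes me pause is the polyester, since Hartstack traps are usually metal mesh and fabric cones may catch less efficiently.

If the collectors were full at dawn, could that be a false success? Other moths sometimes come to the lure, but earworms can be recognised as the vials are loaded, and a sex pheromone already selects for males. Neighbouring traps might share some of the same moths, though 50 m is reasonable spacing, and the group needs only a total catch, with no density estimate to bias. A large catch would be useless if it cooked, but mesh collectors ventilate, dawn emptying precedes the heat, and the laboratory is ten minutes away.

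If the collectors were nearly empty, I would first wonder whether the close weave had smothered the plume. That could happen with a lure high inside the cone, but this one sits in the open entrance, where wind can carry the pheromone away. Sagging fabric could obstruct the route upward, but steel hoops hold the shape, and new traps should have neither tears nor residues from other species' lures. White cloth transmits skylight, so I see no strong reason to expect moths to refuse the climb. The mown margin keeps foliage from blocking the approach, 1.2 m is a sensible entrance height, and fortnightly replacement suits summer lure ageing. A lull between flights remains a risk, but modifying the traps would not cure it, and daily visits will show it anyway.

Any disadvantage against metal would mean extra collecting nights, which does not justify rebuilding eight large traps or delaying for a comparison. I would use them as supplied, secured upright and taut on the posts at 50 m intervals, clear of foliage, with lures centred in the entrances at about 1.2 m, and follow the planned dawn collections and lure changes.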